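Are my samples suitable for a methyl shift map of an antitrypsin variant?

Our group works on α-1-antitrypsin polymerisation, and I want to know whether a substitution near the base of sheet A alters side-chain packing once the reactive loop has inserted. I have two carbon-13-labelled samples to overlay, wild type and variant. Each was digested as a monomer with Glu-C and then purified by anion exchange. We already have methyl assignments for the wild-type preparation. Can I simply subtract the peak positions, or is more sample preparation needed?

The natural first move is to overlay the spectra and subtract the positions, and here that is correct.

Glu-C becomes a problem when its product stands in for a subunit with a fully inserted loop, as in a comparison with heat-induced polymer. It cleaves at P5–P4, so its product has four fewer residues in the inserted strand, and nearby methyls can shift by as much as 0.3 ppm or so. That comparison calls for a P1–P1′ cut with chymotrypsin. Both of your samples were cut with Glu-C, however, so strand length is the same on each side of the subtraction. Switching enzymes would sacrifice much of your labelled protein as covalent complex with no mismatch to correct.

You can proceed in the ordinary way.

1. Check by SDS-PAGE that neither sample contains intact monomer. Mass spectrometry will confirm the identity of each product.
2. Dialyse both against the same buffer and bring them to similar concentrations.
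3. Record the methyl spectra with identical settings. Cleaved antitrypsin is very stable, and working near 321 K gives good signals without deuteration.
4. Carry the wild-type assignments over to the variant, beginning with peaks that lie within 0.05 ppm in ¹H. Accept a bigger movement only if it is structurally reasonable, for example beside the substituted residue, and leave ambiguous peaks unassigned.
5. Work out Δδ = √[ΔδH² + (ΔδC/4)²] for every pair, using the proton and carbon differences in ppm.
6. Plot the values on the cleaved structure, and see whether the changes stay close to the substitution or spread further through the sheet.

You can attribute the resulting pattern to the substitution, even at the base of sheet A. Describe it as an effect in the cleaved monomer, and give the cleavage site in your methods.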